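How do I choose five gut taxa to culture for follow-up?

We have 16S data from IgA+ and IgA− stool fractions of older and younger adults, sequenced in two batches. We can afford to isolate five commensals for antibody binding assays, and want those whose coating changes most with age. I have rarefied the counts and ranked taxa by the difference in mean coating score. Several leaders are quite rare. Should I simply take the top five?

Rebuild the ranking before buying media. A taxon could lead your list because the age groups differ in how reads were split between paired fractions, an influence that can survive rarefaction. One plausible, unproven explanation is that rare organisms drop out of the shallower library during denoising.

Retrieve the totals from before subsampling and give each donor a value of rel_depth = log2(IgA+ reads / IgA− reads). Check that the age groups cover a shared range. If they hardly do, resequence before choosing anything.

Remove sparse taxa, then fit score ~ age_group + rel_depth + batch + sex. Test the rel_depth coefficient, and rank by adjusted age effect among taxa passing false discovery control. Plot each candidate against rel_depth within each age group.

A good candidate holds up under bootstrapping, points the same way in both batches, and survives leaving out zeros. Because tiny pseudocounts exaggerate dropouts, also recheck it using the log2 ratio of its IgA+ to IgA− abundance with a half-read pseudocount. Culture those that pass, even if fewer than five remain.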